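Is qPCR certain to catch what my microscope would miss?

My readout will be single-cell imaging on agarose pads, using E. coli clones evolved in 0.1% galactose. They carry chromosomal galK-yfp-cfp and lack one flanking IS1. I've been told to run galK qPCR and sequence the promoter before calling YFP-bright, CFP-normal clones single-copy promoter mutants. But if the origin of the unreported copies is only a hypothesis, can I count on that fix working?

Best answer: Yes. qPCR detects amplifications that the marker misses, and it works however they formed, because it measures galK DNA itself.

With your cassette and selection, some clones gain galK copies while CFP remains ancestral. The likely cause is a duplication that forms without the repeat and stops short of cfp, but the assay doesn't rely on that explanation. Better imaging won't help, since a microscope still reads the same marker.

Streak each population and take a bright colony plus an ancestral-looking sibling. Grow them overnight in the evolution medium, which keeps unstable copies under selection, and extract genomic DNA. Run three technical replicates each for galK and a reference outside the amplified region. Obtain each primer pair's per-cycle amplification factor, E, from a genomic dilution series. With ΔCt defined as single-copy ancestor minus sample, the Pfaffl copy number is E_galK^ΔCt_galK divided by E_ref^ΔCt_ref.

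Score dosage above the sibling and ancestor as amplification, and retest that whole imaging class. Sequence the promoters, and give the single-copy promoter label to clones with a mutation there and a ratio near one.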